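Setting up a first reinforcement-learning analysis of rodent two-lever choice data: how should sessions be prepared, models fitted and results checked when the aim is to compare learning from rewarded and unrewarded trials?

Start with a Q-learning model that has separate learning rates for rewarded and unrewarded trials, and test it against a single-rate version. Include a tendency to repeat choices in both, because perseveration can otherwise masquerade as a learning-rate difference.

1. Make one row per trial, with animal, session, choice, outcome and trial type. Drop omissions, and let forced trials update values without contributing to the likelihood. Set exclusion rules beforehand and use sessions from a comparable training stage.

2. Plot the raw behaviour, including win-stay, lose-shift and choices around any reversals. The two rates are easiest to separate with probabilistic, changing rewards, and may be unidentifiable if performance sits at ceiling.

   Disengaged runs on one lever can mask or even reverse switching after losses. This is less certain outside cued tasks, so check whether repetition rises over consecutive losses, or past losses predict repeating about equally at every lag. If so, label engagement with a hidden Markov model of choices (GLM-HMM) and report engaged, disengaged and pooled fits, keeping the original trial history. Check on simulated animals that splitting doesn't itself create switching.

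3. Code rewards as 1 or 0, and update the chosen lever's value by the appropriate learning rate times the prediction error. Use a softmax choice rule with inverse temperature, side bias and perseveration. Reset values to 0.5 each session, unless contingencies carry over between days.

4. Fit each animal by maximum likelihood, pooling sessions to reach ideally 1,000 trials or more. Bound learning rates between 0 and 1 and inverse temperature between 0 and about 20, and use 20 random starts. If trials are scarce or estimates hit the bounds, switch to hierarchical fitting in Stan or hBayesDM.

5. Compare models by likelihood on held-out whole sessions, or by BIC for a quick first pass. Include a version in which the unchosen value decays, since forgetting can also mimic unequal rates.

6. Simulate about 100 animals with your schedule and trial counts, then refit them to check that the parameters are recovered. Include equal-rate animals to see how often you find a false difference, and confirm that the fitted model reproduces your behavioural plots.

7. Report each animal's difference between rates, with a group confidence interval and a paired test across animals.

If recovery is poor, use logistic regression on the last five rewarded and unrewarded choices, which addresses the same question with fewer assumptions but needs the same engagement check.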